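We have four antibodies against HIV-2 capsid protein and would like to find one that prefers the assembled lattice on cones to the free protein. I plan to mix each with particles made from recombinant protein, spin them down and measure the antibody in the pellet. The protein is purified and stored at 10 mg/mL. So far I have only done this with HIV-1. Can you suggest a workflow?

The standard route is to borrow the HIV-1 mixture of NaCl and IP6 at pH 6, but HIV-2 protein typically remains soluble in it, even with 3 M salt. All four antibodies would then look negative for lack of particles.

Build your target in 1 M glutamate, where assembly takes off within minutes. Keep everything at pH 7.0 to obtain cones and tubes, or the acidity that yields HIV-1 cones will have you screening largely against spheres.

Per reaction, pipette 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M HEPES, 2 µL of 50 mM IP6 and 1 µL of water, followed by 52 µL of your protein. Warm it to 37 °C for an hour. Not every lab sees the same salt preference, so make a chloride version too and view both by negative staining.

Once you see ordered particles, add each antibody and pellet for ten minutes at 16,000 × g, washing in full assembly buffer. Spin antibody alone as a control, and measure binding to free protein separately.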